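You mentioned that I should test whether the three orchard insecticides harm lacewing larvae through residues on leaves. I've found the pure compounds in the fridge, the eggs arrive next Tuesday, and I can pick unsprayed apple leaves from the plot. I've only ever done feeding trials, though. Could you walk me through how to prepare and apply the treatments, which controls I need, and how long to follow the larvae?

I'd dip the leaves and confine larvae individually on the dried residue. Dissolve each compound in acetone, then dilute to its maximum field concentration in water with 0.02% Triton X-100, keeping acetone equal throughout, around 1%. Include the wetter even if everything dissolves, because pure compounds lack a product's adjuvants and may look falsely harmless if they spread poorly on waxy leaves. If anything precipitates, use more acetone or the commercial formulation, which also better represents orchard sprays.

Working in a hood with gloves, dip leaf discs for five seconds and dry for an hour or two. Lay them on 1.5% agar, covering the floor of small, tightly closed dishes with mesh vents. Fluon on the walls keeps larvae on the residue.

Include water alone, the acetone and wetter blank, and a toxic reference such as dimethoate. Aim for 30 to 40 larvae per treatment, spread over three independently prepared batches.

Separate the eggs on Tuesday, because hatchlings eat each other. Start with larvae two to three days old, adding Ephestia eggs as food.

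Score dead and moribund larvae at 24, 48 and 72 hours, then every other day. After seven days, move them to clean dishes and follow them to adult emergence, about three to four weeks overall, since growth regulators may only kill at moulting or pupation. Repeat if cumulative control mortality exceeds 20%, and follow up harmful compounds with a dilution series.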